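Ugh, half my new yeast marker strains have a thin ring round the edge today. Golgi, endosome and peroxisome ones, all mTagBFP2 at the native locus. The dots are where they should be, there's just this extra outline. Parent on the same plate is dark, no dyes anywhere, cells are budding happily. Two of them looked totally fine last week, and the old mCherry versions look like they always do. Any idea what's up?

My best bet is the mTagBFP2 itself. In budding yeast, its fusions to internal organelle proteins can give an extra plasma membrane ring, present in one experiment and absent in the next. The cause is unknown, but it fits your unrelated markers, dark parent and normal mCherry versions.

To check, image the blue and mCherry versions side by side on three separate days, scoring the fraction with rings each day. A ring confined to the mTagBFP2 versions is probably a tag artifact, and one clean day doesn't clear a strain.

Also mix a ringed strain with one of the mCherry strains, wait ten minutes, and image both in the blue channel. Look at the mCherry strain alone in blue too, since its red image wouldn't reveal a stain.

- If only the blue-tagged cells have rings, that supports the tag. A stain may all be bound already, though, so regrow cleanly from frozen stocks to mid-log phase for the repeats. If one strain stands out, compare independent clones and blot for intact fusion.
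- If the mCherry cells acquire rings, or bud necks and scars are especially bright, it's a wall stain. Optical brighteners in paper, lab coats and detergents stain yeast much as calcofluor does. Use fresh medium, disposable plastic and new coverslips that haven't been wiped with tissue, since washing may not remove it. Ask whether anyone has used calcofluor with shared dishes or glassware.
- If the parent also shows a rim at identical exposure, focus and contrast, it's ordinary background, which dim markers bring out through longer exposures and autoscaling. Compare raw intensities with last week's files, and check that the laser and filters are the same.

I wouldn't remake anything yet. The dots often remain usable as internal references, once you've confirmed that they overlap a green or red marker of the right organelle and not the others. Wherever surface signal matters, use GFP or mCherry. If you need data this week, use the mCherry versions, and keep today's images out of any automated counts, because the rim will distort thresholds.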